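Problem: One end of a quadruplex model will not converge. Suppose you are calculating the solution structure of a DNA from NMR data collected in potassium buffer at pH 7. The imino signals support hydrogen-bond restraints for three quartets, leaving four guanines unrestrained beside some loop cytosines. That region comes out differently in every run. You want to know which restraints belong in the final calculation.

Possible cause: The restraint list may lack a quartet. In one bromoguanine-modified DNA, a quartet capped by cytosines remains in the fold at neutral pH while its imino signal disappears. Missing iminos alone therefore do not justify leaving your guanines free.

Test: Using the existing folded sample, collect 1D spectra at 25 °C while lowering the pH gradually from 7 to 4. Avoid reannealing, which redistributes conformers, and do not substitute a cold spectrum. Where the iminos are strongest, divide the conformer's total Hoogsteen imino area by its one-proton area, then by four. This counts quartets even when peaks overlap.

Action: If an additional set of aromatic peaks grows in, suspect refolding and keep the acidic restraints out of the neutral model. If nothing changes, retain three quartets. If imino area rises with the same fold at the same abundance, assign the added protons through H1–H8 NOEs and residue-specific isotope labels. Keep three quartets if they prove to be loop or tail protons, and rerun with a fourth restrained if they close a quartet.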